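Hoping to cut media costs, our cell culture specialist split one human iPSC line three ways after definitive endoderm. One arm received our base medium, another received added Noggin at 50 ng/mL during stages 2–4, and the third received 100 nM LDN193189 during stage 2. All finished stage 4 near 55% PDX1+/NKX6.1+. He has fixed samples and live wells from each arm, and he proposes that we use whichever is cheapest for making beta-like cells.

Restain the fixed samples for CDX2 together with PDX1 and NKX6.1, and find what fraction of each arm's double-positive cells is also CDX2-positive. Set the gates using definitive endoderm. His matching percentages conceal any intestinal character inside the progenitor gate, which can develop when BMP is uninhibited and can accompany a nearly failed endocrine induction. The base arm is therefore the chief suspect.

Both inhibitor arms may come back low in CDX2, but he should not then choose on price. Expect the short LDN193189 treatment to give fewer beta-like cells than continuous Noggin, and possibly no more than base medium, however alike the stains look. Whether that reflects the compound or its timing is unknown.

The live wells should settle the purchase. Give all three arms the same endocrine induction, read NEUROD1 and NKX2.2 after about three days, and confirm with C-peptide/NKX6.1. Support for Noggin is limited, and it can reduce progenitor formation in some lines, so repeat the differentiation before comparing cost per beta-like cell.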